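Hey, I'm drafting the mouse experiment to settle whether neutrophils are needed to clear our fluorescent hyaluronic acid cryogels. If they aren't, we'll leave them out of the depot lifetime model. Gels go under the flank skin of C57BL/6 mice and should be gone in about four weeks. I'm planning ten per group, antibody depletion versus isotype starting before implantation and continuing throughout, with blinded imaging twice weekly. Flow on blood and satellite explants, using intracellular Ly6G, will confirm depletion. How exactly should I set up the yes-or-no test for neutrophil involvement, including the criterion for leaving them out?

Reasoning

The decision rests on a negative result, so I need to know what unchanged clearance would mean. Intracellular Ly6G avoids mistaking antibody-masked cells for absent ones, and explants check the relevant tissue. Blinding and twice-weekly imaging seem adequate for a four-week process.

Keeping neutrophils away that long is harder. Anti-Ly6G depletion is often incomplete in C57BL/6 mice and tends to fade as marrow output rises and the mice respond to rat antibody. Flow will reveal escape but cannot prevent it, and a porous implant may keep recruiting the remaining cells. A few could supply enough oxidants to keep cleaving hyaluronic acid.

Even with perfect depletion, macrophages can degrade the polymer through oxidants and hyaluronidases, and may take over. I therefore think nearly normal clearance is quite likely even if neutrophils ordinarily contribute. Could I rescue a negative result by demanding 90 percent depletion in the gel? That still leaves a tenth, continually replaced and fully functional. Depleting macrophages too would leave those same survivors. Unchanged clearance could therefore mean irrelevance, compensation or enough remaining neutrophils, and counting cannot separate them.

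I would compare each mouse's time to half its initial fluorescence. A clear delay with depletion supports involvement. Unchanged clearance means unresolved, however good the flow looks.

To remove the suspected activity from every cell, add gp91phox-deficient mice, which lack the phagocyte oxidative burst, with controls matched for sex and background. If their gels persist, neutrophils stay in the model. That would establish a need for the oxidase, while assigning it to neutrophils would remain an inference, since macrophages use it too. If clearance is equivalent within a preset margin in both comparisons, you can reasonably omit neutrophil oxidation. Do not leave neutrophils out on the antibody result alone.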